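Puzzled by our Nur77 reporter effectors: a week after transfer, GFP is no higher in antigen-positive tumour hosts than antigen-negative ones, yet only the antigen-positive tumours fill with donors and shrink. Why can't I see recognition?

Most likely you're looking too late or in the wrong place. Nur77-GFP reports recent TCR signalling and fades within a few days, whereas accumulation and shrinkage reflect the whole week. In expanded effectors, flat GFP at day seven can be a false negative, and your antigen-dependent regression is already good evidence of recognition.

1. The signal has passed. By day seven, antigen-bearing targets are dwindling and division has diluted the GFP. Harvest 24 to 48 hours after transfer, before tumours shrink.

2. The engaged cells are being missed. Donors in spleen or blood may show nothing, and a median can hide a bright minority. Compare the percentage of GFP-high donors in tumour, draining node and spleen.

3. The background is high. Culture activation leaves residual GFP, so rest effectors away from stimulus for two or three days and check them before transfer. Keep tumour processing short and cold, and use non-reporter donors to set autofluorescence.

4. The reporter responds weakly. Effectors, particularly chronically stimulated ones, can induce less than naive cells. Culture recovered donors overnight with and without peptide. A clear rise points back to timing or sampling, while none suggests desensitisation or a detection problem.

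The cleanest next experiment is antigen-positive and antigen-negative tumours on opposite flanks, harvested on day two, with CD69 and PD-1 alongside. Fixation can quench GFP, so run the cells live. If it stays flat, inject brefeldin A about six hours before harvest and stain donors directly for IFN-γ.

If you need a day seven readout, label with CellTrace Violet just before transfer and compare dilution in draining nodes, since division history outlasts the GFP. Use separate antigen-positive and antigen-negative hosts for this, because divided cells recirculate. Rely on GFP only once it separates those groups in your model.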